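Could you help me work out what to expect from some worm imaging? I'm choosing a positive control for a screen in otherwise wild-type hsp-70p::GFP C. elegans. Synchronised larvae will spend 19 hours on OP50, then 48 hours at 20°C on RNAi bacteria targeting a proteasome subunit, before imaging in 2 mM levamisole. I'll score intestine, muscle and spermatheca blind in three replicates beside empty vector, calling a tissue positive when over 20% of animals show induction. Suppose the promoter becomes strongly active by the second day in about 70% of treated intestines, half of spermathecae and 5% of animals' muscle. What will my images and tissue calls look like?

A larva reaches the RNAi plate at around L2, then gradually loses proteasome capacity as it grows towards adulthood. Once the promoter fires, GFP matures within roughly an hour and persists, so strong activity by the second day leaves time for visible accumulation. Minutes in levamisole are too few to erase that signal or generate much new fluorescence.

Feeding RNAi can act unevenly, so dark muscle could reflect weaker knockdown. However, muscle is generally susceptible, and the stated promoter frequencies already include any differences in delivery. This limits conclusions about why muscle stays dark without changing the images. Stressed intestines also contain autofluorescent granules, but these would have to rival strong, diffuse GFP to confuse scoring, which is unlikely in animals this young.

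The images should therefore show bright intestines in about 70% of animals, fluorescent spermathecae in about half and muscle signal in about 5%, against dim empty-vector controls. Treated worms may look smaller or sickly. Intestine and spermatheca will be called positive and muscle negative, all well clear of the 20% threshold, making this a suitable positive control for the first two tissues.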